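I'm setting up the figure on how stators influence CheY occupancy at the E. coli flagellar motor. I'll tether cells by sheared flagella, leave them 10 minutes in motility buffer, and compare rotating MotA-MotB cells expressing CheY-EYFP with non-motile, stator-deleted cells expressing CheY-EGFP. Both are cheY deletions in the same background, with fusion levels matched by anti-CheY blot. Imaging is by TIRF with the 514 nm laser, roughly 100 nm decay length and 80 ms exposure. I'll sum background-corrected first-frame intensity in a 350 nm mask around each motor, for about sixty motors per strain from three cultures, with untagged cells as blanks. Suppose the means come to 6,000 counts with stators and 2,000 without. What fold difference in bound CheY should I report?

The camera counts photons, so I can turn 6,000 over 2,000 into an occupancy ratio only if each bound CheY is equally bright in both strains. Here the stator-containing cells carry EYFP and the stator-deleted cells carry EGFP. The 514 nm line sits at EYFP's excitation peak but well down the long-wavelength edge for EGFP, which peaks near 488 nm. An emission filter suited to that laser also discards much of EGFP's light, which peaks near 507 nm.

What would I see if stators made no difference at all? I would roughly expect the EYFP motors to be several times brighter, and possibly tenfold depending on the filters. Only a threefold brightness difference is needed to explain the entire result. The blot matches protein amounts and the untagged cells correct autofluorescence, but neither corrects photons per molecule.

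I also wonder about height in the evanescent field, since rotating and stationary cells might sit differently. A threefold effect would need a systematic shift of about 110 nm, which seems much less likely than the tag effect with the same tethering.

I wouldn't report any fold difference in bound CheY from these data, and even its direction is undetermined. I'd put CheY-EYFP in both strains, match expression and repeat with identical settings. Calibrating single-molecule brightness for each fusion in cells on this microscope could rescue an estimate, but the same-tag comparison is the one I'd use for the figure.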